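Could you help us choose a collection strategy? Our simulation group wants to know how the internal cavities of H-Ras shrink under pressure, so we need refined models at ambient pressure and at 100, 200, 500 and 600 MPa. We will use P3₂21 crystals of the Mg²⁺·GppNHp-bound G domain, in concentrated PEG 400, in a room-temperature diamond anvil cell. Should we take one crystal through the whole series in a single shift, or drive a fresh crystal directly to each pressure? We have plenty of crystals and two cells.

Either option needs an overnight stop at about 200 MPa before the upper points. These crystals cease to diffract when taken continuously beyond 300 MPa, so both plans would leave you without the models in which compression is greatest. With the stop, good diffraction is attainable at 500 MPa and above. Since you have plenty, I would use separate crystals to limit radiation damage.

1. Prepare one batch of mother liquor enriched to 55–65% PEG 400. Use it for every crystal, including the ambient reference, so that a change of medium doesn't masquerade as a cavity change.
2. On the first day, collect the ambient, 100 and 200 MPa data with ordinary compression. These targets are well below the trouble.
3. That evening, load both cells with fresh crystals, bring them to about 200 MPa, and leave them overnight. Protect this step in your schedule, since the minimum useful wait isn't known.
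4. Next morning, raise one cell to 500 MPa and the other to 600 MPa. Check for good spots and stable unit-cell dimensions, then collect.
5. Refine all the models in the same way, calculate cavities with the same probe radius, and give the simulators each crystal's pressure history.

The support for this schedule is qualitative, and its mechanism is unresolved. The wait might permit a concerted conformational change, or PEG might merely strengthen the lattice over time. Your colleagues therefore shouldn't treat the night as a measured switching time. If their argument comes to depend on the cause, soak a crystal for equally long in the same medium at ambient pressure, compress it at the same rate, and compare it with a held one.

Should the held crystals disappoint, try a much slower ramp before changing the medium or crystal form, as either change would mean repeating your reference structures. For now, request two consecutive days and keep both cells pressurized through the night between them.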